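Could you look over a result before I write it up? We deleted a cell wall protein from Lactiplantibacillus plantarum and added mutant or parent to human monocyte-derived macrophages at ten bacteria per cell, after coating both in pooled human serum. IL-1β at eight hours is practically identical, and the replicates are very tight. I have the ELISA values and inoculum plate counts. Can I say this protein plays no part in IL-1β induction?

For now, you can report only similar release at equal input after opsonization. Your macrophages may have ingested more mutant. If release tracks load, twice the uptake would conceal half the activity per bacterium, however tight the replicates.

1. Run both strains with and without serum coating. Plate the inocula and compare growth in your medium.
2. Spin the bacteria onto the cells, allow 30 minutes, then apply an antibiotic proven to kill both strains for an hour.
3. Wash, lyse gently, and count colony-forming units (CFU). Percent uptake is 100 × intracellular CFU / inoculum CFU. Confirm with inside/outside staining, since plating misses rapidly killed bacteria.
4. Hold parallel wells in antibiotic, then measure their IL-1β and surviving bacteria at eight hours.
5. Most importantly, titrate the inocula to matched intracellular loads, or add cytochalasin D and verify the block for both strains in each condition. Counts alone cannot settle this, because extracellular bacteria can trigger IL-1β and opsonization can suppress it.

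Extra mutant uptake suggests a hidden contribution if blocking lowers release or matching reveals a deficit. If uptake, survival, and release all agree, report no detectable contribution at comparable load.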